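**Predicting a negative result**

A microbiologist would naturally assume that Campylobacter cells which clump and settle normally have normal flagella. In saline, however, a partly impaired mutant can keep pace with its parent. It falls behind in broth with a trace of detergent, possibly because sticking together becomes harder.

Bloodstream trypanosomes similarly maintain growth and mitochondrial voltage with only a remnant of the ATPase that sustains that voltage. A drug restricting the enzyme's fuel exposes the shortage, perhaps by removing its remaining margin. Both routine tests ask too little to register a partial loss.

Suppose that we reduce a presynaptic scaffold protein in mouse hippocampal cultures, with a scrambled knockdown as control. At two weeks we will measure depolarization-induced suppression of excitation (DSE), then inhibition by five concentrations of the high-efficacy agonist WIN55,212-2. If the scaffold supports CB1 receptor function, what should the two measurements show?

DSE should fall, but the WIN curves might coincide. CB1 corresponds to the flagella or the ATPase, and WIN inhibition to settling or growth. Probably because WIN uses only a fraction of the receptors, a receptor fault could be mistaken for deficient endocannabinoid release.

It is a particular finding about CB1 that even WIN's EC50 can stay put while DSE nearly disappears. Laboratories have had mixed results, so treat this as a possibility to check. Add curves for the endocannabinoid 2-AG, at about 0.1–10 µM, and the partial agonist THC, at 0.01–1 µM, using 0.1 Hz stimulation. Impaired CB1 signaling should make 2-AG less potent and lower THC's ceiling. Declare the receptor intact only if both responses are preserved too.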